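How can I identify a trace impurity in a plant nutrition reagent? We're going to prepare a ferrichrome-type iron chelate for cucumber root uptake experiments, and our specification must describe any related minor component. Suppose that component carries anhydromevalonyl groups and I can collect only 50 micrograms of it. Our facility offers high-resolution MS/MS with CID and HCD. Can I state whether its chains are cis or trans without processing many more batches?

Convert the impurity to its metal-free form and compare its MS/MS spectrum with those of desferrirubin and desferrirhodin. Injecting the chelate itself is tempting, but the useful contrast seems to be absent while iron is bound. Desferrirubin (trans) ejects hydroxyornithine from within the molecule and keeps its three acyl groups. Desferrirhodin (cis) mostly gives up the acyl groups instead.

Here's the order I'd work in.

1. Commit only some of the material, since how much you'll get back isn't established. React it in water with 8-hydroxyquinoline at 60 °C for half an hour. Extract with five portions of chloroform, and put the aqueous phase through C18 HPLC.
2. If the impurity could belong to another family, leave a little at pH 12 for one hour at room temperature, then at 4 °C overnight. Ester-linked siderophores might lose hydroxyornithine as well, and an intact compound makes ester links less likely.
3. Choose the singly charged [M+H]⁺ ion, as the rule isn't established for doubly charged or negative ions. Use a 1.5 m/z isolation width and 100,000 resolving power, and average ion-trap CID at 35% relative energy with HCD over 5–75%. Repeat exactly for both standards.
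4. Calculate the neutral losses. A strong one at 130.074 Da supports trans, but 130.063 Da is just acyl plus water. For cis, you want a thin spectrum ruled by 112.052 Da steps with hardly any hydroxyornithine loss. Those steps turn up in trans spectra too.

The pattern holds for this pair and for trans epichloënin A on one instrument, so your impurity is an extension of it. Mixed chains remain an open question, and an analog lacking N-hydroxyl groups could look cis despite being trans.

If the standards are easy to tell apart and the impurity clearly resembles one, put that geometry in the specification as provisional. If not, write "unassigned" and collect roughly a milligram for NMR.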